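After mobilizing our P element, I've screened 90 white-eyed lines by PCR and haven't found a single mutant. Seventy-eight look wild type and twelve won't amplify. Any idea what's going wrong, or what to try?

Most likely nothing is wrong, and your deletions are among the twelve that won't amplify. An imprecise excision that removes a primer site gives no band in a homozygote. So does a large leftover piece of P element that has lost white function, or simply bad DNA. I'd work through those twelve like this:

1. Amplify an unrelated locus from each prep, and remake any that fail.
2. Pair a primer reading out of the P inverted repeat with each flanking primer, using the starting line as a positive control. Bands on both sides suggest an internal deletion of the element. Losing one or both makes the line a good candidate.
3. Run small amplicons about 0.5, 1, 2 and 4 kb out on each side, using homozygotes or flies over a deficiency. Missing products map the deletion.
4. Amplify across the gap with a long-range polymerase and sequence the junction.

If you screened balanced flies, the 78 aren't cleared, because the balancer supplies a wild-type band. Retest them over a deficiency or with wider primers, starting with any homozygous lethals. If you have a good antibody, stain them for loss of protein before discarding any, since a normal band can hide a tiny or distant lesion. Keep a sequenced precise excision as your control, checking that its phenotype and, if possible, protein are normal.

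If none pans out, deletions are often only a few percent of excisions, so screen another 200, mobilize in a mus309 mutant background for larger deletions, or use two CRISPR guides.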